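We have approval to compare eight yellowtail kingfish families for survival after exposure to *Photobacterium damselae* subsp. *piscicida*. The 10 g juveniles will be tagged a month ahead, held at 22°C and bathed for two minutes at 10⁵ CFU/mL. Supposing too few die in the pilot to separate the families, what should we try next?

**Best answer:** Your dose is set outside the animal, but it has to act inside, beyond a covering that will have fully healed. In such arrangements, a weak response may only mean that little got through. Microscopists meet something similar in rat brain, where the vessels most thickly wrapped by support cells often fail to stain, possibly because the antibody cannot reach them.

Your fish are wrapped in skin and mucus, which this bacterium probably crosses poorly. Every family could look resistant, including those that would succumb quickly after a scrape on the farm.

I wouldn't count on a stronger bath. Brief immersion gives low, erratic mortality in intact kingfish even at 10⁷ CFU/mL, whereas a small wound makes it dose-dependent, although the evidence is limited. You would then be ranking resistance after entry, and could miss differences in the skin itself.

With approval for wounding, anesthetize each fish, make one 1–2 mm scalpel cut on the tail and immerse promptly. Pilot 10⁴–10⁷ CFU/mL, aiming for 60–80% mortality. Uninjured fish rarely catch this infection from tankmates, so mix the tagged families equally across tanks. Since cut fish may catch it more easily, keep cut, sterile-bath controls both among them and on separate water.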